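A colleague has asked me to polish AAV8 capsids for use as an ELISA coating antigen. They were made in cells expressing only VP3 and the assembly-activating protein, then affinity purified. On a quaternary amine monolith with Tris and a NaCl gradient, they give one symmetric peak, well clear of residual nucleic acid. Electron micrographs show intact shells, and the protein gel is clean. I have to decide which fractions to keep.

Could this peak conceal a second population? That happens in ordinary AAV8 vectors, where some full capsids expose the VP1 N-terminus and largely coelute with the others unless magnesium is present, with 10 mM MgCl₂ resolving them. These shells, however, are built entirely from VP3. They have no VP1-unique region to expose, and transduction is irrelevant to coating a plate. I have no reason to screen magnesium. I will keep the current buffers, pool the peak with the usual edge cuts, and exchange it into storage buffer.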